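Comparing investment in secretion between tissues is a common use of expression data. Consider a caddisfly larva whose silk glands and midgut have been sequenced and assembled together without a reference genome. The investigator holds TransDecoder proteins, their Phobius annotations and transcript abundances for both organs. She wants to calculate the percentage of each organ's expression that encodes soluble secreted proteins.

Before summing abundances, trim each protein with an N-terminal helix but no signal peptide to the nearest methionine preceding that helix, and repeat Phobius. TransDecoder sometimes starts too early, making a real signal peptide read as a transmembrane segment. One abundant silk protein misfiled this way could distort the whole comparison. Pool newly positive proteins with the original positives, exclude those retaining helices, and express their summed abundance as a percentage of each organ's total. This correction is little tested, so check highly expressed rescues against the starts of their homologs.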